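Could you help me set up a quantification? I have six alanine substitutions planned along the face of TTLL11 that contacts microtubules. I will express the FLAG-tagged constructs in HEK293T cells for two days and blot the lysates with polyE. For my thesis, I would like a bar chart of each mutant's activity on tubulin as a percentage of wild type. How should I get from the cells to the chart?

A quick box around the tubulin region could give tall bars to mutants that modify tubulin poorly. It would take in an unidentified polyE band between α and β, which persists with the binding mutants I594W and R601E despite their marked loss of tubulin glutamylation. Your substitutions could behave similarly.

Transfect wild type, empty vector, E441G and I594W with your six, and use FLAG to confirm comparable expression. Spread the subunits apart on a low-bis 10% gel at pH 9. Alongside polyE, use one antibody for α-tubulin and another for β, because the band immediately beneath α may be the extra one.

Draw three boxes per lane and look at I594W first. Its α and β signals should both weaken while the middle holds. If it looks like wild type, check your assignments and expression again. Subtracting E441G is no shortcut, as that cannot remove signal produced by active TTLL11.

For the chart, add only the background-corrected α and β signals, divide by your loading control, and plot that as a percentage of the wild-type value.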